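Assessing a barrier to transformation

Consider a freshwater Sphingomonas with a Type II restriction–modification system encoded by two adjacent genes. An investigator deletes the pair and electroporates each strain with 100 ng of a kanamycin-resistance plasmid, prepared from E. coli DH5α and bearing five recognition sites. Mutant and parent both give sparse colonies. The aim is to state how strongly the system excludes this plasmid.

Similar counts can conceal strong restriction. Loss of the methyltransferase may release a silenced nuclease that cuts methylated DNA, including Dcm-marked plasmid from DH5α. Parent and mutant would then reject the plasmid for different reasons. The frequency of this exchange is unknown, so it must be tested.

Construct an endonuclease-only mutant that retains methylation. Using unprotected plasmid and efficiencies in transformants per microgram, calculate

fold restriction = efficiency of endonuclease-only mutant / efficiency of parent.

Obtain intervals from replicate log efficiencies. Only a ratio tightly around one supports weak restriction. Parent-derived plasmid is the protected control and should give approximately one regardless.

Next, transform all three strains with plasmid from E. coli, the parent and the two-gene mutant. Suspect a second barrier if that mutant strongly prefers its own plasmid to the parent's. The advantage should disappear after passage through E. coli.

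Finally, express the methyltransferase in the two-gene mutant during competent-cell growth. Relative to empty vector, repression predicts better transformation with methylated plasmid and no change with the mutant's own. If both mutants behave alike across sources, the original comparison stands.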